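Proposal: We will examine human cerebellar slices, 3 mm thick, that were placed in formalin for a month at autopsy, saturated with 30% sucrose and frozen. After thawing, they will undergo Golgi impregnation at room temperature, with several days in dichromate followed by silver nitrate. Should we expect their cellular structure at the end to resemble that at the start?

Review: Many readers will fear ice-crystal damage, but the sucrose guards against that.

I paused over the warm soak after thawing, because a sample whose enzymes remain active goes on dismantling itself. In binding assays, a shortened protein can disappear from cell extract during incubation, possibly through the proteasome, and be misread as failing to bind. Unfixed frozen brain suffers its own version, digesting away neurons and spines during warm Golgi-Cox staining unless it is kept near 0 °C.

That process requires working enzymes. A month in formalin has cross-linked and inactivated them throughout slices this thin, and thawing will not revive them. I therefore expect the structure present after fixation to survive the incubation. As always with Golgi methods, only a minority of cells will stain, and the yield will vary. Proceed at room temperature as proposed.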